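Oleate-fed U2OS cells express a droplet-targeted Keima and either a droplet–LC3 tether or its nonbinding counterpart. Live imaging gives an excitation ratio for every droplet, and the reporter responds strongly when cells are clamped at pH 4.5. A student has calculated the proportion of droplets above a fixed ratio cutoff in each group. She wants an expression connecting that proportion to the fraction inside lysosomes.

The cargo is bulk lipid, which can weaken lysosomal acidification, so detection may fall upon tethering despite a successful clamp.

Let f be the fraction inside lysosomes. Enclosed droplets pass the cutoff with probability s, and free droplets with probability b. The observed proportion is therefore p = sf + b(1 − f), giving f = (p − b)/(s − b).

Equating p with f assumes perfect detection. Instead, measure s and b in each group, judging location by three-dimensional LAMP1 enclosure. If they converge, count enclosures directly. Because f excludes exocytosed droplets, also check surface LAMP1 and secreted triglyceride.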